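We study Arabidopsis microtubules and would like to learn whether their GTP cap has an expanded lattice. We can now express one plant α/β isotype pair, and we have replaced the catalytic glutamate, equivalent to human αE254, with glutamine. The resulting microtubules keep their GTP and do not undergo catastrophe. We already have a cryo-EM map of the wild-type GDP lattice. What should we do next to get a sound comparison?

Make the asparagine mutant too, and blend it with your glutamine mutant, starting at 80% N and 20% Q. Human Q alone assembles too fast, curves and probably understates expansion by half, despite retaining GTP.

That ratio comes from human tubulin and may not transfer. At fixed total concentration, sample 5–30% Q plus both pure mutants, fit growth speed with a saturating exponential, and match your recombinant plant wild type. Require straight growth, then independently compare nucleation, stiffness and protofilament number. Reconstruct the validated blend undecorated, and describe it as a mimic.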